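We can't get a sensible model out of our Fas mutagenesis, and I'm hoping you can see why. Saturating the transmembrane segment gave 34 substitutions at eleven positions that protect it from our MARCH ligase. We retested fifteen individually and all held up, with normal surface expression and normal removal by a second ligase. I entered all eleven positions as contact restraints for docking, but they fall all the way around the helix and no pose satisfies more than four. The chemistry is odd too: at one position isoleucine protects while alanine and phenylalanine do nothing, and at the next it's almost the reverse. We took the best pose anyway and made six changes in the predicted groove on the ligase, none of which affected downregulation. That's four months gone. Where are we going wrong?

The likely mistake is treating every protective position as a contact. Your retests show that the phenotypes are real, but a substitution can protect by creating a new interaction or changing how the helix sits, even if the ligase needs no particular sequence there. About three hits per position, all around the helix and with irregular chemistry, suggests such interference. The pose is therefore unsupported, and your six negative ligase mutants say little about where Fas binds.

First replace the whole hydrophobic segment with polyvaline of equal length, keeping the boundary anchors, juxtamembrane regions and cytoplasmic lysines. Compare it with wild type and a resistant tail truncation, using both ligases. The test needs comparable surface expression.

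If your MARCH still removes it, the replaced side chains are dispensable. Drop the restraints, check any native valines with polyleucine, and scan the juxtamembrane residues on both sides. If only the second ligase removes it, the native sequence probably matters, so add candidate residues back, expecting perhaps only slight rescue.

Why each mutant protects is less certain. I'd consider these explanations:

- Some mutants may self-associate differently, hiding the recognition site from this ligase. The Fas transmembrane segment can trimerize, and new packing often depends on a particular side chain. Your second ligase may simply be indifferent to that. Compare association by FRET or TOXCAT, then see whether a second substitution that disrupts it restores sensitivity.

- Others may change helix bending, tilt or depth, and so the presentation of a juxtamembrane site or cytoplasmic lysines. Look for trends with hydrophobicity, beta branching and gain or loss of proline or glycine, then try rescue by shifting or adding a juxtamembrane lysine.

- A subset may be true contacts. Expect nearly all nonpolar and weakly polar substitutions to protect at these positions. A helix enclosed by several ligase helices could also have more than one contact face.

While cloning, plot continuous scores for every substitution, including the neutral ones, and separate broadly sensitive positions from those where only one or two residues protect. Set aside introduced prolines and strongly polar residues, and map both classes onto the Fas transmembrane trimer structure. If the broadly sensitive positions share a face, that is your candidate interface. If there are none, stop docking.

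If polyvaline is resistant, test about six representative mutants for self-association and co-IP with RING-inactive ligase. Retained binding suggests a ubiquitination defect, lost binding with increased self-association suggests sequestration, and lost binding alone makes a contact more plausible, provided the proteins still colocalize.

For that last class, screen a ligase transmembrane library against two or three resistant mutants. Allele-specific suppressors would give you residue pairs worth using as restraints, with photocrosslinking as the fallback.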